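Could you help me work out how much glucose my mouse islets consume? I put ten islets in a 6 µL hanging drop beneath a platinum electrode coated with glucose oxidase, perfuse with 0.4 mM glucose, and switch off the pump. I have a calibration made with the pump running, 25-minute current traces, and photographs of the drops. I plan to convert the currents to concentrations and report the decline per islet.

Hold off on that conversion. Your electrode senses hydrogen peroxide made by the enzyme. With the pump off, peroxide can build up, propping up the current and hiding much of the uptake.

Some rigs are barely affected, so test yours. Add an enzyme-free, hydrogel-coated electrode to each drop, include islet-free drops, and calibrate before and afterward. If enzyme-free current stays comparatively small and islet-free drops read correctly after allowing for evaporation, your plan is reasonable. If peroxide is substantial, proceed as follows.

1. Record for hours, until the slow decay is clear.
2. Measure the clearance constant kP by stopping flow on peroxide alone.
3. Estimate volume V from your photographs and correct background-subtracted current: y = I·V/V0.
4. Fit y = a·exp(−kP·t) + c·exp(−kt), where k describes glucose depletion.
5. Remove the sensor's own consumption: kS ≈ k − S/(F·V0) for a thin coating, with calibration slope S and Faraday's constant F.

Initial uptake per islet is kS·C0·V0/10, using the starting concentration and volume. This assumes first-order uptake and lacks independent validation, so assay glucose in harvested drops too.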